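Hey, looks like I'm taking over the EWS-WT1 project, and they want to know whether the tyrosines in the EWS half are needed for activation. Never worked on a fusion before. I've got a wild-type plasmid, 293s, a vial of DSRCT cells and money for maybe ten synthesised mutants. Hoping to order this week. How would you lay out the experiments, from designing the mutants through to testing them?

I'd make a graded tyrosine series, screen it in 293s, then test the informative mutants in DSRCT cells. Expect a cumulative effect, as in other EWS fusions, so skip single substitutions. First sequence your plasmid and check that it's the minus-KTS isoform, the better characterised activator.

For the ten, change all EWS tyrosines to serine, all to alanine and all to phenylalanine, which tests whether aromaticity is enough. Add serine versions with a quarter, half and three quarters changed, evenly spaced, and two with only the N-terminal or C-terminal half changed. Finish with an EWS deletion and a zinc-finger mutant that can't bind DNA. Use one tag throughout, and vary codons, since repeats can stall synthesis.

In 24-well plates, transfect about 100 ng of WT1-site firefly reporter, 10 ng Renilla and 10, 30 or 100 ng effector, balancing with empty vector. Run every mutant on a native target promoter reporter too, such as PDGFA. In EWS-FLI1, a tyrosine mutant can look dead on isolated sites yet fully active on a native promoter, while only partly working on endogenous genes. That may not hold for EWS-WT1, but don't call a mutant inactive from isolated sites alone. Read at 24 to 48 hours, on three separate days. Check abundance and nuclear localisation, because tyrosine changes can alter both. If wild type barely activates, use GAL4 fusions and a UAS reporter.

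Start expanding the DSRCT cells now. Introduce three or four inducible constructs, including an apparently dead mutant and any on which the reporters disagree. Knock down the endogenous fusion, and measure several targets, including PDGFA, at about 72 hours against wild-type rescue. Before ordering, choose siRNAs against the WT1 3' UTR, or build silent resistance mutations into every construct, including wild type.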